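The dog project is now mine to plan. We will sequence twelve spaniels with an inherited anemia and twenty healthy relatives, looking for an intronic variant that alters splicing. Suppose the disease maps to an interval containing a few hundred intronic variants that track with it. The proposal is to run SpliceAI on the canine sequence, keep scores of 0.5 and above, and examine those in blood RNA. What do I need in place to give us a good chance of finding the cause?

Above all, I need to avoid discarding branchpoint variants. Among human germline substitutions and small deletions at branchpoints near the acceptor, this cutoff loses about nine in ten known pathogenic variants, and severe ones can score zero. Whether that carries over to dogs is unsettled, so I will treat a low score at a likely branchpoint as unresolved. In a single interval, a second list costs little.

First, I will save every quality-checked variant that tracks with disease before SpliceAI removes anything.

Second, I need branchpoint positions. BPHunter supplies them for human GRCh37 and GRCh38, so it cannot take my canine VCF. The first substitute I will try is to transfer mapped human branchpoints to the corresponding dog introns and supplement them with motif predictions. I will retain substitutions and deletions at a branchpoint or the two bases before it, for sites 3–100 nucleotides upstream of an acceptor.

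Third, I will borrow the human ranking features. Removal of the whole motif comes first, along with changes at position 0 or −2. I will favor an only branchpoint, or the first or second among three at most, especially with a good consensus match, several lines of support and little variation in other dogs. Conservation will help a candidate without being compulsory.

Fourth, I will count variants that make a new AG between the branchpoint and the usual acceptor, since these account for the known human cases that overlap misses. That screen is untested, but I can try flagging them.

Finally, position is only grounds for an experiment. I will compare exon skipping and intron retention in affected and healthy dogs, turning to exon trapping if blood expression is poor or nonsense-mediated decay could be hiding the product.

I will amend the proposal so that the top branchpoint candidates enter the first RT-PCR batch together with the variants that pass 0.5.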